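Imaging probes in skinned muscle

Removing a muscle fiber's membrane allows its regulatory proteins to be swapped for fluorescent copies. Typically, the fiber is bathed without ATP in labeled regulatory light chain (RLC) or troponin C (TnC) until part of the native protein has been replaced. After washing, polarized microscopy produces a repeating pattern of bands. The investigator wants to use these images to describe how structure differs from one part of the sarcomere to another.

Most beginners assign the same amount of label to every site. Others favor the overlap region, reasoning that strained cross-bridges shed RLC readily. Both approaches underestimate central RLC labeling, because access through the lattice appears to be the stronger influence. Near 2.6 µm, RLC is usually richest in the proximal P-zone, and TnC in the I-band.

Begin instead by sketching the sarcomere during exchange. Subtract thin-filament length from half the sarcomere length to find how far the exposed region extends from the M-line. Fit total intensity with zonal densities ρ, convolved (⊗) with the measured point spread function (PSF), taking 10% nonspecific binding as a first guess.

Structure is then read from the probe's axial angle θ. Obtain P2 = (3⟨cos²θ⟩ − 1)/2 from four polarization combinations and fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. This normalization removes most of the effect of uneven labeling.

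Not all laboratories find the same distribution, so always compare against a uniform model. The pattern should not be presumed for relaxed exchange, near-complete replacement or genetically encoded labels.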